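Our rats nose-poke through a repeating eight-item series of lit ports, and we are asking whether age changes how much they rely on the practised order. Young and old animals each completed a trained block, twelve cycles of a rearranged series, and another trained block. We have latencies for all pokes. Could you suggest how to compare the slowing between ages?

A quick comparison of block averages could mistake flexibility for weak reliance on the order. Rats that adjust rapidly erase much of their own slowing, and readjustment afterwards can raise the baseline you subtract. People begin adjusting within two or three cycles, although that evidence is thin and may not carry over to rats.

Choose an early window beforehand, such as 16 pokes after any unpredictable opening ones. Then plot median correct latency for each cycle, by age, across all three blocks.

Make your main age comparison on initial cost, which is each rat's early rearranged median minus its median in the final training cycles. Where blocks show warm-up effects, substitute the matching early training window.

Compare adaptation separately, as the early median minus that of the last 16 rearranged pokes, less the corresponding training difference. Examine recovery on its own too, and discard three return cycles before using that block to correct drift.

Include whole-block costs, favouring them if the rearranged curves are flat. Even the initial cost measures disruption rather than pure knowledge of the order.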